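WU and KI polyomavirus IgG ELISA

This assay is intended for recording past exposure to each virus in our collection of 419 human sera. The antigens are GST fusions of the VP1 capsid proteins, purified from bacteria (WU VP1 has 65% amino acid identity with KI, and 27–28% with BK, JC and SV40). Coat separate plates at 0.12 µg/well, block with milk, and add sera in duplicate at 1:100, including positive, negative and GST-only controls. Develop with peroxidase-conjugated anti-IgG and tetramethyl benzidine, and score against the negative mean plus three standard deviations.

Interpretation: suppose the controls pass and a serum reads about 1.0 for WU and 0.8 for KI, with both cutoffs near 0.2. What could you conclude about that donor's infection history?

Antibodies raised by polyomavirus infection mainly recognise the exposed loops of VP1, which are its most variable parts. Much of the conserved sequence lies in the protein's core, so overall identity overstates how alike two viruses look to serum. At 27–28% identity, antibodies to BK, JC or SV40 are very unlikely to explain these readings. Cross-reaction between WU and KI is more conceivable at 65%, but it would have to supply a KI signal nearly as strong as the WU signal despite their divergent loops. That would be a reasonable suspicion for a borderline reading beside a very strong one. Here both are four to five times the cutoff, and the GST-only control excludes the tag. Both infections are also common in childhood, so double positives are expected.

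Record the donor as seropositive for both WU and KI, indicating probable past infection with each. The readings do not date the infections, establish their order or show whether either virus is still present.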